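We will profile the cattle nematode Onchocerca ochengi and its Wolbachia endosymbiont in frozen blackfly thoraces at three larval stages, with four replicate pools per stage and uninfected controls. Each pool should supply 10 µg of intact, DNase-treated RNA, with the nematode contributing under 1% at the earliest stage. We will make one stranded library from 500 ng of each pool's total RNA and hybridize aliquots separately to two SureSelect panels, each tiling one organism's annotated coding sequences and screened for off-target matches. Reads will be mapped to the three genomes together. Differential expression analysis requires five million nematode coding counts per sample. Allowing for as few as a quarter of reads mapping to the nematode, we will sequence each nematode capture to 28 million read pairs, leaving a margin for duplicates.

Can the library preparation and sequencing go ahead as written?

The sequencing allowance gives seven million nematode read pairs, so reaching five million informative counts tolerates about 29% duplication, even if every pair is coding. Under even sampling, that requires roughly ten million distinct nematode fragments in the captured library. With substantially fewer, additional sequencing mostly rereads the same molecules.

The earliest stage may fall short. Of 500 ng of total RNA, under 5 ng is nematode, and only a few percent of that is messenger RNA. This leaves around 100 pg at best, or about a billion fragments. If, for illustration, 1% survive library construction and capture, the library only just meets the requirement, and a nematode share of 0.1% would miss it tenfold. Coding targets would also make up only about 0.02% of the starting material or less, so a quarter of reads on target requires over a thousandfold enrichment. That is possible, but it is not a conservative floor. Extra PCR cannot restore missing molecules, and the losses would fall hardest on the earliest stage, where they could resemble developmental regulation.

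Even if a quarter of the reads do map to the nematode, how many will be coding? Most of its RNA is ribosomal, and capture enriches the baited sequences without removing everything else. Any nematode ribosomal fragments carried through would map to the worm while adding no counts. If they made up half the mapped reads, seven million pairs would yield at most 3.5 million counts before duplicates. Results with total RNA capture are mixed between labs, so this is a risk to check with your own panel.

I would not proceed as written. Make two libraries per pool at every stage, keeping total RNA for Wolbachia, whose messages lack stable poly(A) tails, and using poly(A) RNA selected from several micrograms for the nematode. That removes most ribosomal RNA before capture and also eases the shortage of distinct molecules. Sequence one capture from the earliest stage first, retaining multimapping reads so that repeated ribosomal genes stay visible, and set the final depth from its mapped, coding and duplicate fractions.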